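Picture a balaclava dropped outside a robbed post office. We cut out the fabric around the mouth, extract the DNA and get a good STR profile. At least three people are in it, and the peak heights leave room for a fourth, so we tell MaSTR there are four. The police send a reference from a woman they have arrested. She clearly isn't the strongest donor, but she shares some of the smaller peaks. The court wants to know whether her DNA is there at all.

You will be tempted by the number labelled "sub-source", because that is what you learned to call the court's question. In MaSTR, that is the Simple LR. The one you want is the Overall LR, which has been labelled "sub-sub-source".

To see why, draw a grid with a row for each contributor position and a column for each locus. Each cell holds her LR for that position at that locus. Multiply along each row, then average the four products. For unrelated unknown contributors, that is the Overall LR. She may be any of the four, but she has to be the same one all the way across.

The Simple LR loses track of the rows. It can come out orders of magnitude higher, probably because good fits from different rows get combined. Now suppose only three people left DNA. Our fourth row is barely constrained, and almost anybody fits it somewhere. Expect a woman who left no DNA to get a Simple LR above 1, while her Overall LR stays below 1 or close to it.

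So what do you do? First, verify the two definitions in your version and write "Overall LR" into the report template.

Second, take known mixtures and run them with the right count, one short and one over, noting both statistics for donors and outsiders. The evidence behind this warning is slim and doesn't cover relatives, so measure the effect yourselves.

Third, simulate plenty of non-contributors for every model. At most about one in a thousand should reach a thousand, and persistent values above 1 need investigating.

Fourth, run the balaclava as three and as four, and tell the court if the conclusion differs. Counting short can exclude a true minor donor, and an unchanged major proves nothing about the count.

Finally, rerun the analysis, expecting agreement within about tenfold, and reamplify trace material if possible, because dropout can matter far more than run variation.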